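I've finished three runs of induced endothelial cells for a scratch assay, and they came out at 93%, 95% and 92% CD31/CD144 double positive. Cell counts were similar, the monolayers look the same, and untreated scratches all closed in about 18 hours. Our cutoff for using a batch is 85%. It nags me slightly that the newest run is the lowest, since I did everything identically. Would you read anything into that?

No, I wouldn't read anything into it. A spread of 92 to 95% is ordinary variation, and staining or gating the same sample twice can shift the result that much. One of three runs has to be lowest, and there's a one in three chance it will be the newest.

All three are comfortably above your 85% cutoff, and the counts, monolayers and closure times agree, so this is a nicely reproducible process. Use all three batches as your biological replicates, comparing each treatment with the untreated control from the same batch.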